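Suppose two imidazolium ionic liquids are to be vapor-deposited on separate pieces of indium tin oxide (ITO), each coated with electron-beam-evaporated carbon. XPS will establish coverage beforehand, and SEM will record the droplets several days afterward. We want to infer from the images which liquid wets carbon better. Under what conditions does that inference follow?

A droplet image arises from three things: the liquid, the dose and the surface beneath it. To isolate the liquid, we must hold the other two fixed.

Matching doses fixes one. XPS seems to fix the other, since 20 nm of carbon nearly silences ITO, but it describes the surface before dosing. Afterward, the carbon can open or detach, though the support for this is only qualitative SEM. The surface must therefore be checked when the droplets are imaged.

That check needs two references. Dosed bare ITO shows what exposed support looks like. An undosed coating, handled identically, shows what damage occurs without liquid. Compare both with the highest-dose sample at high magnification, seeking ITO texture and small droplets in gaps and pinholes. Confirm suspect areas by AFM step heights, and exclude damage and edges.

It follows that openings in both coatings call for better coating or handling, while openings in the dosed one alone call for a lower dose and fresh images. Rank the liquids only at a common dose where neither coating has openings.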